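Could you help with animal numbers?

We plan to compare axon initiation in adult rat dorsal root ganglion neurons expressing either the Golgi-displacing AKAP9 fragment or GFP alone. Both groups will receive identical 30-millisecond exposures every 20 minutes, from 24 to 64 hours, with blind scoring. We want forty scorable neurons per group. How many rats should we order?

**Reply**

Phototoxicity is the usual worry, but your brief, matched exposures make it an unlikely source of a group difference.

What differs is days of exposure to an interfering protein. Harm can accumulate until cells no longer support the measurement, as when cerebellar interneurons expressing the calcium indicator D3cpv brighten early and then degenerate before imaging is due. Your dying neurons would count as blocked, and extra rats would only make that overestimate more precise.

The fragment is suitable at 24–36 hours but reduces viability too much for this recording. Budget instead for BFP-marked CRISPR knockout, which lowers AKAP9 by 48 hours and blocks initiation through 64. Allow one rat per nucleofection, including non-targeting controls. Pilot depletion and survival, then divide forty by your yield of viable, marked, initially axonless neurons per rat, using several animals per group regardless.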